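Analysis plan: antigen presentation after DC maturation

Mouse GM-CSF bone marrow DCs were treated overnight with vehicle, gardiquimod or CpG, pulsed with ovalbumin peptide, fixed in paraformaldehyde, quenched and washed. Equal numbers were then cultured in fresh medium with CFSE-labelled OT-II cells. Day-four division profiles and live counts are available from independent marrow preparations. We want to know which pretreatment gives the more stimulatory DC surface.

Live GM-CSF DCs exposed to TLR7 or TLR9 agonists can suppress proliferation through nitric oxide and prostaglandin E2, which calls for crossing a nitric oxide synthase inhibitor with indomethacin. Here the DCs were fixed and washed before meeting T cells and cannot produce either mediator, so inhibitor arms are unnecessary.

We will compare proliferation directly. Within each marrow preparation, each agonist's response will be divided by the peptide-pulsed vehicle response. Pretreatments will be ranked by mean log ratio, with confidence intervals, treating preparations as replicates. Conclusions will concern stimulation in culture.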